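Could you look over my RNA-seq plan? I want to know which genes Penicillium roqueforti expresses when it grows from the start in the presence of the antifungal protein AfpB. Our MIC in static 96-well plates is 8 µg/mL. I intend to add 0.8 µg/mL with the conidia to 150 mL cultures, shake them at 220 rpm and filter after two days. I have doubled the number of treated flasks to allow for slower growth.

Pilot the dose first, because MIC/10 could leave every flask empty. With strong shaking, an antifungal protein present from inoculation can stop growth near MIC/60 and cost about 95% of the biomass near MIC/130, even with richer broth and more conidia. Those figures rest on one protein and one fungus, so find your own.

Under your exact 150 mL conditions, test twofold steps from 0.5 down to about 0.008 µg/mL alongside an untreated flask. Weigh the mycelium at two days, extending the series until it brackets partial growth. Use a dose that inhibits reproducibly and leaves enough for RNA.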